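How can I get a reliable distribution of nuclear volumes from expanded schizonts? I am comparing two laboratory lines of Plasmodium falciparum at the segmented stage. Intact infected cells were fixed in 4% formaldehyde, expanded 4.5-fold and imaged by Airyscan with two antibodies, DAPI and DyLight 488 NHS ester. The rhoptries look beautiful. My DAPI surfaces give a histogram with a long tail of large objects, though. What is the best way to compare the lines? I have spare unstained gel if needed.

Most people would first raise the DAPI threshold or discard the largest objects. Those objects may be touching nuclei, however. A higher threshold shrinks every volume, and a size filter selectively loses crowded nuclei. Get the boundaries right before comparing lines.

Your prominent rhoptries suggest that the ester was diluted in plain PBS. That seems sensible for a dye that reacts with amines, but it emphasises protein-dense organelles. With 3% BSA in the staining solution, the same dye delineates the erythrocyte membrane, the parasite plasma membrane and the nuclear envelope. An earlier BSA block is no substitute.

1. Move your spare gel into PBS, block with 3% BSA for 30 minutes, then apply your primary antibodies and wash.
2. Make up DyLight 488 NHS ester at 10 µg/mL in 3% BSA/PBS, including DAPI and secondaries. Stain a second piece using plain PBS for reference.
3. Leave both for 2.5 hours at room temperature, covered and gently shaking.
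4. Wash in PBS with Tween-20 three times, for 10 minutes each, and expand again in water.
5. Acquire stacks with 0.2–0.3 µm steps, and put the diluent in each filename.
6. Examine individual slices. The BSA piece should have clear cell borders and a ring around each nucleus, whichever piece is brighter.
7. For that piece, subtract the NHS channel from DAPI. Removing signal at the rings sharpens the separation between neighbours.
8. Create surfaces using an automatic threshold. Review them for merged or fragmented nuclei, and confirm that interiors have not been eaten away.
9. Divide each volume by the cube of that gel's measured expansion factor, roughly 91 in your case.

Process both lines identically, and describe the result as DNA-stained volume. Support for this approach is limited, the contrast gain is unquantified, and the signal is not known to be lipid-specific, so complete step 6 before staining everything.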